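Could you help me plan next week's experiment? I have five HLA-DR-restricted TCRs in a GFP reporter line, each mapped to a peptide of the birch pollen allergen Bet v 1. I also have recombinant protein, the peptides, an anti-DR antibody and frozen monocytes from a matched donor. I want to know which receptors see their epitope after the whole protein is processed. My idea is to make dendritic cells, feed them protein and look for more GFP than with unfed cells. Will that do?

Yes, that comparison will answer your question. It becomes misleading when dendritic cells express the target themselves, as they do with ubiquitous self proteins. Unfed cells may then display the epitope and hide a real response. Bet v 1 is a plant protein that human cells do not make, so your unfed cells are a valid antigen-free baseline.

1. Differentiate the monocytes with GM-CSF and IL-4 for five to six days.
2. Add a dilution series of Bet v 1 during overnight LPS maturation. Mature the unfed cells in the same way, so that protein is the only difference.
3. Wash the cells, then culture 50,000 of them with 50,000 reporters overnight, in replicate wells.
4. Include each reporter alone, cognate peptide as a positive control, and an irrelevant TCR on both fed and unfed cells.
5. To confirm restriction, add anti-DR or its isotype at 10 µg/mL to extra protein-fed wells before the reporters go in.
6. Measure percent GFP-positive reporters and subtract the unfed value from the fed value. Set the positive threshold from replicate variation and the irrelevant TCR.

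A rise that clears the threshold and is blocked by anti-DR shows recognition of processed protein. If a receptor responds only to peptide, its epitope may be poorly generated under these conditions, provided its baseline is low and the same fed cells activate another reporter. If none responds to protein, check the dose and the preparation before interpreting the negatives. If peptide also fails, check the reporter and the donor's HLA type.

You have no need for a panel of weaker presenters or a knockdown here. Go ahead with dendritic cells and score the increase as you intended.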